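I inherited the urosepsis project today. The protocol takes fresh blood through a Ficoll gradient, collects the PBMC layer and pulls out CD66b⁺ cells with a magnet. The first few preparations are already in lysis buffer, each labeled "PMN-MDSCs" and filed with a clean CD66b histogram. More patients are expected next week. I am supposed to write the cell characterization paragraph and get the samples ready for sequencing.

What does that histogram actually tell me? It shows that the cells carry the marker we selected on. In septic PBMCs, monocytic cells that are CD14⁺CD15⁻ can be dimly CD66b-positive, so they could follow the bright granulocytes onto the magnet and into the same positive gate. I need CD14 on every preparation to tell them apart.

Starting next week, I'll stain aliquots from before and after the magnet with a viability dye plus CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. I'll draw the scatter gate generously enough to keep monocytes, take live singlets and view CD14 against CD66b. Fluorescence-minus-one tubes will give me the positive boundaries, while the clusters themselves will show where dim ends and bright begins. CD15 can blur in sepsis, so it only gets a supporting role. Each patient gets two percentages. Some imaging would help show whether double positives are really two cells stuck together.

I can't borrow a percentage for the old lysates, because the evidence is too sparse to say what is usual. Their description must admit that both populations may be present.

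Would a small minority matter? Its RNA share is fr/(fr + 1 − f), with f the monocytic cell fraction and r the yield relative to a granulocyte. Supposing r is 5, just 5% of cells would give about a fifth of the RNA. I'll see whether VCAN and CSF1R follow measured f, and whether our group differences hold once f is in the model.

If the goal is strictly granulocyte biology, I should sort CD66b-high CD14⁻ cells, or deplete CD14⁺ cells first and verify what remains. Otherwise, my paragraph will say "CD66b⁺ cells enriched from PBMCs" and give the breakdown.

The tube labels need changing too. Calling anything an MDSC outright takes a T-cell suppression assay, and even a suppressive mixture wouldn't tell me which cells were responsible.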